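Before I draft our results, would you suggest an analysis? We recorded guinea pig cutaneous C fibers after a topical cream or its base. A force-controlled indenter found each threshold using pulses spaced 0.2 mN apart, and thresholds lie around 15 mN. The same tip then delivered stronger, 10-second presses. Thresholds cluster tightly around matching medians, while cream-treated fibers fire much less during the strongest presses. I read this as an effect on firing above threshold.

Your reading is reasonable, and the recordings you have can test it. Matching medians mislead when thresholds come from widely spaced forces, as with hand-held filaments that nearly double from one to the next. Your controlled increments are only about 1% of a typical threshold. A meaningful shift would span many of them, so proceed with a standard analysis.

1. Plot every fiber's threshold by treatment, and estimate the cream-minus-base difference with a confidence interval that accounts for animal.
2. Compare that interval with the smallest change you would consider biologically relevant. Tight clustering should help, although precision also depends on how many animals you used.
3. Analyze spike counts from the long presses with a mixed model containing treatment, force and their interaction, with fibers nested within animals.
4. Present the force-response curves beside the thresholds, and give the pulse spacing so readers can see the resolution.

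Provided the interval excludes a relevant change, write that the cream reduced suprathreshold firing while preserving mechanical threshold in these C fibers.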